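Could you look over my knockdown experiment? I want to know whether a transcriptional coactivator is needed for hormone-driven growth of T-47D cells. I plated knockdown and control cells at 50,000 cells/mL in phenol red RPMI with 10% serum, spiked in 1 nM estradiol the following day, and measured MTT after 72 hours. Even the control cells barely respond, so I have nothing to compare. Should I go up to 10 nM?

Replace all the medium when treatment begins and every 24 hours thereafter. Breast cancer cells release factors that build up and dampen estradiol-driven growth, and neither a higher dose nor a daily spike clears them. Your serum provides only around 7 pM estradiol, so the receptor is unlikely to be saturated already.

Plate both lines near 10,000 cells/mL and allow a night for attachment. At each change, drain a few wells completely and refill them at once with warm, fresh medium containing 1 nM estradiol or matched solvent. Express each line's response as (treated − blank)/(vehicle − blank), using its own vehicle wells.

Before interpreting the knockdown, establish a response in the control line. This approach has been examined in few lines and its benefit varies, so try changed and unchanged medium at two densities, with a midway and a final reading. Pick a condition in which stimulation persists without confluence. Expect somewhat slower vehicle growth, check that you are not aspirating cells, and back up MTT with counts.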